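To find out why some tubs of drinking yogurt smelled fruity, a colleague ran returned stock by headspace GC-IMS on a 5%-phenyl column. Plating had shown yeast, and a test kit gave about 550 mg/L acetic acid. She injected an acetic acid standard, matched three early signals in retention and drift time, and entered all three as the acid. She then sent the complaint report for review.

These labels need another test. IMS can miss the acid in dairy even at 700 mg/L, while ethyl acetate and diacetyl, both plausible here, can reproduce its three signals. This varies between labs, so she should inject each of the three standards herself. She should also measure yeast-free yogurt holding at least 550 mg/L acid at the same pH. If the signals are absent, she should provisionally rename those matching the aroma standards and quote the kit for acid. Should diacetyl overlap the acid, she can try a polar column or, if permitted, a drift tube near 120 °C.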